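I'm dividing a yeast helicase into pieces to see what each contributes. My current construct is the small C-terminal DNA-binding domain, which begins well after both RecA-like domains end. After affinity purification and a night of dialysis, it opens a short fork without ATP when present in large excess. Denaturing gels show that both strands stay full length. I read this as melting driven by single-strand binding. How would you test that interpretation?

Your construct boundaries leave out the entire ATP-binding motor. When a truncation keeps that motor, nucleotide can apparently stay bound through purification and support unwinding, so I would compare absorbance ratios and dialyze further before interpreting anything. Your domain has no ATPase site to hold or use such fuel. Passive melting is therefore the sensible working model, and the intact strands already argue against a nuclease.

Start by measuring binding to single-stranded and duplex DNA, for example by fluorescence anisotropy in your assay buffer. The model predicts a clear preference for single strands.

Then titrate the domain against a fixed amount of fork and quantify the released strand on a native gel, including a protein-free lane. The final extent of opening should track the amount of protein available to coat the DNA.

Finally, try a longer or more GC-rich duplex, and separately preincubate the domain with excess unrelated single-stranded DNA. Both should reduce opening. If these predictions hold, describe the activity as duplex destabilization by single-strand binding.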